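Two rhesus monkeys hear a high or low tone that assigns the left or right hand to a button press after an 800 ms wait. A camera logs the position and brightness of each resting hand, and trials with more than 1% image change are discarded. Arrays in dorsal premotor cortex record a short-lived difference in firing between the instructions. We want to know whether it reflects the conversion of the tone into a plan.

Most people would first subtract the mean firing rates for the two instructions, trusting the camera to have removed movement. To see what that subtraction contains, approximate firing as r = p(c) + bm + noise, where p(c) is the cue or planning response to instruction c, m is motion, and b is motion sensitivity. The difference between condition means is then Δr = Δp + bΔm.

Trial rejection enforces only |m| < T for threshold T. It neither makes Δm zero nor limits b. A brief, instruction-specific twitch can therefore create a transient Δr even when Δp is zero.

We must consequently ask whether m carries information about c. Reference both hands' traces before the tone, and predict c from accepted trials using cross-validated linear discriminant analysis throughout the tone and wait. Compare with shuffled labels. Because Δm depends on individual habits, fit each monkey separately.

Above-chance accuracy leaves the two terms entangled. Tuning in a monkey with uninformative motion better supports Δp, although isometric contraction escapes the camera and requires electromyography.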